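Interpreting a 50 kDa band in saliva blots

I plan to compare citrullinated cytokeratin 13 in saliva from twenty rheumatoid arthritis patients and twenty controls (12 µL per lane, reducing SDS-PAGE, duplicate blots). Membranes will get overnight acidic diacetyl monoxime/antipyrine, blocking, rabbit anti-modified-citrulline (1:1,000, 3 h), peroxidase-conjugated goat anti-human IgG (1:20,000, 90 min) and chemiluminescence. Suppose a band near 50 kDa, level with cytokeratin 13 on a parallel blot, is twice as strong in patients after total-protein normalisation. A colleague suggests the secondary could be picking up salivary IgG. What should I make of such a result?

Let's draw what binds to what. The primary is a rabbit antibody, but the secondary as written is goat anti-human IgG. We might ordinarily worry about an anti-rabbit reagent cross-reacting weakly with human IgG. Here, human IgG is the intended target, and recognition of our rabbit primary would be the incidental reaction.

Is there enough IgG to matter? Saliva contains very roughly 10 to 50 μg/mL, so 12 μL supplies around 100 to 600 ng, ample for chemiluminescence. Reduction releases heavy chains at about 50 kDa, essentially level with cytokeratin 13, so matching a parallel blot cannot distinguish them. Gum inflammation and serum leakage, both plausible in rheumatoid arthritis, could readily double salivary IgG, and total-protein normalisation would not remove that difference.

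Could the acidic modification destroy the IgG epitopes? It may damage some, but a polyclonal secondary recognises many, and it would have to lose nearly all of them for us to ignore this signal. Even then, we would still lack a proper secondary for the rabbit antibody.

So your colleague is very probably right: we should read the band as IgG heavy chain, and it provides no evidence of increased citrullinated cytokeratin 13. We can check with a chemically treated membrane lacking primary, where the band and patient difference should persist. Then we repeat with anti-rabbit IgG cross-adsorbed against human IgG, including no-primary and unmodified-membrane controls. Any surviving band needs identification by mass spectrometry, or by cytokeratin 13 immunoprecipitation with detection that avoids the capture antibody's heavy chain.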